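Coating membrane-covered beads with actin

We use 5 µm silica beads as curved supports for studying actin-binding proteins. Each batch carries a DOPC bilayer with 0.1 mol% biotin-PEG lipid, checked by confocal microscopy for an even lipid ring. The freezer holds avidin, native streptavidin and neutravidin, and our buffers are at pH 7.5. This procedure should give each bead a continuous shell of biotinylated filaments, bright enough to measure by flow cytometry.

1. Decide on linker and KCl as a pair. Use avidin with 50 mM, native streptavidin with 0.5–1 M, or neutravidin with either 50 mM or 1 M. Negative actin must reach the bead before biotin can bind. Salt helps by screening streptavidin's repulsion, but it also removes positive avidin's attraction. Adding salt to avidin beads for a cleaner coat can therefore leave almost no coat.

2. Saturate the beads with excess linker and wash, keeping them submerged. Free linker would bundle the filaments, and air destroys the bilayer.

3. Block one aliquot with free biotin and process it alongside the rest. A cytometer cannot distinguish biotin attachment from electrostatic sticking.

4. Add phalloidin-stabilised filaments, with biotin on one monomer in six, at 10–100 nM actin. A cut tip limits breakage, and dilution limits tangling.

5. Mix gently for ten minutes and repeat until brightness levels off. Two to five additions is a starting estimate, because demand depends on total bead area.

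6. Wash with five to ten sample volumes at the loading salt concentration, so that unbound actin leaves without a change in binding conditions.

7. Inspect some beads by confocal microscopy. A tight ring suggests full attachment, while waving strands suggest single anchors. If beads are dim despite plenty of nearby filaments, lower the salt for avidin or raise it for streptavidin before supplying more actin.

8. Measure both aliquots in the final assay buffer, since attachment to avidin can change with salt. If the blocked beads are bright, remake the batch with neutravidin.

9. Run a short salt series with blocked controls when first setting up, or after changing pH or lipid charge. The pairings come from mainly qualitative imaging of flat membranes and need confirming on beads.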